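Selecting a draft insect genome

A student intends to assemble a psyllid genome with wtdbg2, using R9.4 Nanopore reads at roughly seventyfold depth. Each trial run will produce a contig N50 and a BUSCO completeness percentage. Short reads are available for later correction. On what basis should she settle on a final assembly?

Completeness percentages come from counting recovered genes, which conceals their identities. Ordinary and homopolymer-compressed seeds can recover different genes and end contigs at different sites, so even an inferior draft may contribute. The effect is known in one aphid and needs checking in a psyllid. The student should run both seed types, compare gene lists, and locate extra sequence and bridged breaks by alignment. Complementary drafts should be merged. She should prefer that merge to the best single assembly only when its advantage survives matched polishing, duplication stays low and long reads confirm its joins.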